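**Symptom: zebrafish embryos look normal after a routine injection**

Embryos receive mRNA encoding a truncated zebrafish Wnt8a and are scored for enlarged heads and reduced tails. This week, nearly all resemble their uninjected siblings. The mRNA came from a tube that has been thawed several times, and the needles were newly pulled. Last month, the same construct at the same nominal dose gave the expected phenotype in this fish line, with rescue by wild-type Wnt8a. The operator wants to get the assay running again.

Recording this run as evidence of a poor inhibitor design would blame the wrong thing. The stop position is a real suspect when an endpoint has been copied onto an untested ortholog, and nearby truncations should then be compared. This exact construct gave a rescuable phenotype in this line last month. Its endpoint is already validated, so ordinary injection troubleshooting applies.

1. Run the mRNA on a denaturing gel and remeasure its concentration. A smear suggests degradation.
2. If quality is doubtful, transcribe fresh capped mRNA from the verified plasmid and freeze single-use aliquots at −80 °C.
3. Calibrate each needle by measuring a drop in mineral oil. Volume is πd³/6, so a diameter of about 124 µm corresponds to 1 nL.
4. Inject one-cell embryos with a tracer and discard any that were missed.
5. Compare old and fresh mRNA in one clutch at the established dose, keeping uninjected siblings.

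If only fresh mRNA works, discard the old tube. If both work, delivery was the likely fault. If neither works, recheck template identity and capping reagents, then try another clutch.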